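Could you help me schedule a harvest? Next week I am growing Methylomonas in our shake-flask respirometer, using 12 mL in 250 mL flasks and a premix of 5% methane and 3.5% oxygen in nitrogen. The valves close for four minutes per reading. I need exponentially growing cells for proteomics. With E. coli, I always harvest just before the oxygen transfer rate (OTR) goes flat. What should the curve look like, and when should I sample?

Plan to harvest well before it flattens. With your premix, expect a broad shoulder, so cells taken just before the plateau may have been restricted for hours. Headspace oxygen drops with each closure and declines as respiration builds, which reduces the driving force for transfer. That probably contributes to the rounding, though oxygen affinity may too.

1. Estimate the ceiling as the transfer coefficient times the oxygen saturation concentration, about a sixth of your ceiling in air. Sketch a curve that creeps towards it.

2. Run a pilot with 6, 12 and 24 mL, because the evidence is too thin to predict your strain's timing. Earlier slowing and lower plateaus in fuller flasks indicate transfer limitation. Check that methane uptake stays well below its own transfer capacity.

3. Inspect the raw oxygen signal for dips and drift, and include a flask with extra nitrate to see whether the bend moves.

4. Most importantly, plot ln(OTR) against time. Harvest comfortably within the straight section, and take your growth rate from that section alone.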